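Microscopy of skin scrapings is meant to find evidence of scabies. The usual checklist names mites, eggs and droppings, but blades chop mites and hatching splits shells. A slide bearing only pieces can therefore be reported as negative.

X-ray scattering has a checklist too: a peak at 4.8 Å signifies the protein structure called a β-sheet. Some sheets give no such peak, possibly owing to slanted packing. For different physical reasons, both methods confuse an unfamiliar form with absence.

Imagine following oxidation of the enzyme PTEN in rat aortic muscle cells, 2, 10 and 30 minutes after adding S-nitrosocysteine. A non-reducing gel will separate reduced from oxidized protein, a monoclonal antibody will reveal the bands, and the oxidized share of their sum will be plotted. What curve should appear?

That sum includes only what one recogniser accepts, and altered material may fail its test. Here the antibody holds the checklist, so the curve could stay low while oxidation climbs.

Although the evidence comes from a single monoclonal, S-nitrosocysteine can make oxidized PTEN hard to detect, probably by concealing the binding site. Plot the percentage of reduced band lost against untreated cells instead, correcting each lane for total protein. To show that the missing enzyme is still there, divide each extract among vehicle, dithiothreitol and ascorbate, using both reductants at 20 mM. Dithiothreitol should restore the band, while ascorbate should fail if a disulfide bond is responsible.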